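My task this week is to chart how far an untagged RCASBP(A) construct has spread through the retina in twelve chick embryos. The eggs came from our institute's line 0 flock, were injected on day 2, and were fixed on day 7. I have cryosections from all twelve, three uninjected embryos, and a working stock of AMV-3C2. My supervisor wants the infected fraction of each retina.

Can I trust p19 here? In ordinary SPF flocks, endogenous subgroup E proviruses can produce clone-like Gag patches in some embryos and not others, and I would need to map the vector by its envelope. These eggs, however, are line 0, which was bred to lack those loci. That source of staining is absent, so Gag is a suitable marker. I will stain with AMV-3C2 as usual, set the background from the uninjected sections and a secondary-only slide, and report p19-positive area divided by total retinal area for each embryo.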